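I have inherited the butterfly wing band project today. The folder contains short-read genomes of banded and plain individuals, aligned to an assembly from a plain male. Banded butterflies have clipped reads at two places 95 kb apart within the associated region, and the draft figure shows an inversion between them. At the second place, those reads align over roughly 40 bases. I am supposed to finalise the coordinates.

Forty aligned bases is a very weak anchor. If banded butterflies have a segment that the plain male lacked, a little repeat within it could pull reads onto another copy. Clipping would begin at the repeat's edge every time, and only in banded individuals. The tidy pattern therefore cannot tell me that this place is broken.

I will search both portions of those reads against the assembly and collect any other clusters in the region. The deciding work, though, is sequencing through each place. I need homozygotes of both forms, primers in well-aligned flanks, generous long-range PCR extensions and long reads of every product. If banded DNA matches the reference across the second place, it is probably intact and the inversion drawing goes.

Should extra sequence turn up, I will polish it with the short reads, insert it where its flanks match, and realign the whole collection. Both clusters should clear, and plain butterflies should show a deletion. Any remaining pile sends me looking for an assembly mistake or a second variant.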